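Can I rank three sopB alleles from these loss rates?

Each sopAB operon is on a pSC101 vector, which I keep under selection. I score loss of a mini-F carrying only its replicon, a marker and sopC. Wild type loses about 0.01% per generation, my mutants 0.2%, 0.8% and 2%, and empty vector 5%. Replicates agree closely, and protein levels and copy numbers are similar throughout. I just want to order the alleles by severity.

Rank them directly by L(mutant)/L(wild type), which gives about 20, 80 and 200, from mildest to most severe. Loss rates can obscure such differences when the partition genes sit beside the centromere they act on, but yours already come from a separate vector. Wild type stabilizes well, and every mutant falls below the empty-vector ceiling of about 500-fold, so the ranking needs no redesign. Report the ratios with their uncertainty and that ceiling, and describe the layout so that nobody mistakes these for natural loss rates.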